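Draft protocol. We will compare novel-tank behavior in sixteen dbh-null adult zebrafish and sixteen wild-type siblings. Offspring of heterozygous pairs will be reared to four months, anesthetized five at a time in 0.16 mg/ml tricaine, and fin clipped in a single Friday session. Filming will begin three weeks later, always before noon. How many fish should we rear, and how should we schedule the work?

Comments. The sample size assumes that identifying an animal leaves it available for study. Where the sorting procedure itself harms one class, a calculation from inheritance overstates the supply, and the survivors may be unrepresentative.

Here sorting requires anesthesia, and the class at stake is the homozygous quarter. You could reach filming with plenty of controls and only a few unusually hardy mutants.

For reasons still unknown, 0.16 mg/ml tricaine often kills adult dbh homozygotes, while 0.08 mg/ml lets them survive. The half dose is a working value from a single laboratory, but the numbers and timetable should be built around it.

1. Rear about 96 adults. Expect 24 homozygotes, with a standard deviation of about four, which leaves a reasonable margin over sixteen.
2. Use buffered 0.08 mg/ml from the first fish, mixing 4 ml of 4 mg/ml stock with 196 ml of system water.
3. Book several sessions, since fish must go in singly and induction will be slower. Do not strengthen the bath to save time.
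4. Clip when a fish has lost equilibrium and ignores a gentle tail pinch, with its gill covers moving regularly, then transfer it to fresh water.
5. Choose days that allow rechecks that afternoon and the next morning, and genotype any dead fish.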